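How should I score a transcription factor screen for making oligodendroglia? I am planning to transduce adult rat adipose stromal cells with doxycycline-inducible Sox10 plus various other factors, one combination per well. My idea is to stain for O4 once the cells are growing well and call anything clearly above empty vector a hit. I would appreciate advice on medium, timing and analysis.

Your hit list would include cocktails that do not fully convert the cells. In this system, Sox10 alone causes proliferation and O4 staining, yet the cells remain flat, unbranched and vacuolated, and few express myelin-associated glycoprotein (MAG). Sox10 with Olig2 also stains for O4 while giving only occasional branched, MAG-positive cells. Both would beat empty vector.

The biggest improvement is to change what you count.

1. Put vector-only and Sox10-only wells alongside your candidates. Sox10 with Olig2 and Zfp536 makes a useful positive reference, since it yields many small, branched, MAG-positive cells.

2. Culture in Neurobasal with B27, 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin. Maintain the doxycycline, because even three-factor cells lose their phenotype without it.

3. Allow a minimum of three to four weeks. Expect just a few scattered branched cells from the three factors at that stage, and conspicuous colonies by week six.

4. Stain for MAG and O4. Over the same area in each well, count cells that are small, branched and MAG-positive all at once. Compare each candidate with both controls, treating O4 as supporting evidence.

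5. For a second readout, measure Mbp and Mog by qPCR. Look for strong induction over the controls, as the starting cells already make a little of each.

6. Do not accept the mere presence of CNPase or endogenous Olig2 as confirmation. The stromal cells already express CNPase, and Sox10 alone turns on Olig2.

MAG is absent from the starting cells and probably reflects conversion, though strong transgene activity is another possible reading. The count is a practical score, but it has not been shown to order cocktails better than O4 does. Testing your leaders for axon ensheathment, with doxycycline present, will tell you more about what you have made.

For your screen, fix at six weeks and advance the combinations whose branched MAG-positive counts clearly exceed those of Sox10 alone.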